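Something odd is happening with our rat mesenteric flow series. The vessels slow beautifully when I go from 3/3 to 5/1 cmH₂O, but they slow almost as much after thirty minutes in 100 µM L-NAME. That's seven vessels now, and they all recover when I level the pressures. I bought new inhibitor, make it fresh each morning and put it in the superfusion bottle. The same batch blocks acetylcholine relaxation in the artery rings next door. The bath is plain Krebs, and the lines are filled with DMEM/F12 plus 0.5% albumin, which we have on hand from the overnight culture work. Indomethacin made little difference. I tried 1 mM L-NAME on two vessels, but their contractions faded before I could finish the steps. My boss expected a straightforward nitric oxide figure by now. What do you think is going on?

My best bet is the DMEM/F12 in your lines. It contains about 0.7 mM L-arginine, which competes with L-NAME. Whenever you start flow, the endothelium gets fresh arginine with no inhibitor, so your bath dose may never block it. The artery rings presumably face no such competition.

Use fresh two-valve segments for the blockade. The arginine may also be boosting your flow response, and without it segments with three or four valves often barely slow, probably because their resistance limits shear. That would leave you nothing to block.

Fill the lines with Krebs plus 0.5% albumin and confirm a clear control response. Then put 100 µM L-NAME in both lumen and bath, flush through the dead space, wait thirty minutes and repeat. Check that luminal acetylcholine loses its effect in the lymphatic itself. I'd drop 1 mM, which weakens contractions even without flow.

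If slowing persists, check the pipettes. A more resistant inlet makes vessel pressure fall at 5/1, which reversibly slows pumping regardless of nitric oxide. In calcium-free solution, diameter should barely change between 3/3 and 5/1. If it shrinks, clear or rematch the pipettes. Also make sure the incoming solution is warm and at pH 7.4, since bicarbonate medium turns alkaline in open reservoirs.

If those checks pass, you may have a real nitric oxide independent component. Endothelial histamine has been implicated in this preparation, so try H1 and H2 antagonists alongside L-NAME, with endothelial denudation as the fallback. For now, tell your boss that these seven vessels show reversible slowing but haven't yet ruled nitric oxide in or out.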